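How much can you learn from the fact that an inhibitor worked? Pharmacologists add the chelator TPEN, watch a response vanish, and conclude that it needed zinc. But TPEN removes copper as well. Even reversing the effect with added zinc settles nothing, because a chelator full of zinc can't take copper either.

Amyloid researchers add a chaperone that stops small protein clusters forming on fibrils. When membrane-damaging activity disappears, they conclude that fibrils made the clusters. But the chaperone can also disarm clusters that formed independently in solution.

Each reagent does two things, and the interpretation allows for only one. Keep that in mind as we turn to plants.

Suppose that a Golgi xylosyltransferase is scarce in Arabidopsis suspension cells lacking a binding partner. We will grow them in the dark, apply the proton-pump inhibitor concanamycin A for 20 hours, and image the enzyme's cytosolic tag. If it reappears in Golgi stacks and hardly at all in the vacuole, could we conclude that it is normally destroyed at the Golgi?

That reading assumes that the drug stops destruction and leaves transport alone. If it touches both, protein collects wherever it is held up. The vacuole, the plant's counterpart of the lysosome, is our zinc, the intended target. Our copper is the trans-Golgi network, which the same kind of pump acidifies. We might invent a Golgi disposal pathway out of a traffic jam.

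In animal cells, prolonged treatment with the related drug bafilomycin can rescue a poorly retained enzyme in the Golgi, apparently by blocking exit, although it normally ends up in lysosomes. For our plant enzyme that is a suspicion, so test it. Omit pump inhibitors, and isolate vacuoles from normal and mutant cells, checking for Golgi contamination. Compare untreated cultures with ones given E64d, leupeptin and pepstatin A, piloting a 24-hour exposure, since digestion may erase what arrives. Blot for the enzyme and for fragments that imaging could miss. An excess in mutant vacuoles would support delivery, while finding nothing would not exclude it.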